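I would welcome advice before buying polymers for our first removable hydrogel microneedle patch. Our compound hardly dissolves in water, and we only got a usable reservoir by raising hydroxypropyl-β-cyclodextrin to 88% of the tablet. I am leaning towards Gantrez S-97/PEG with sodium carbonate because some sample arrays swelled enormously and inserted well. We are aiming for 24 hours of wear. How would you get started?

Buy PVA, PVP and citric acid, and qualify the resulting needles together with your tablet. With so much cyclodextrin above it, the Gantrez gel risks leaving its points embedded after a day. Good insertion offers no protection, and dramatic swelling does not promise better delivery.

Mix 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight in water. Fill the moulds, let the arrays dry, and heat them at 130 °C for three hours.

This preference rests on little evidence, so verify it in excised skin over your whole wear period. Give some arrays the real reservoir and others a version made with glucose instead of cyclodextrin. Treat any remaining Gantrez samples likewise.

Afterwards, leave the sites unwiped and use a microscope to match anything lodged in the holes to broken needles. Note the percentage of tips lost from each array. Damage unique to cyclodextrin calls for another gel, whereas damage under both tablets suggests trouble with curing, swelling or handling. Optimise delivery once removal is clean.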